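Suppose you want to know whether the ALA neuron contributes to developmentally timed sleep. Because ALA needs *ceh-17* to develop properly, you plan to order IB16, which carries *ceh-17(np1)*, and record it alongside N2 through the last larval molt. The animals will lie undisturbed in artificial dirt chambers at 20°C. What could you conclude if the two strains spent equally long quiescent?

Start with what produces a total. Let W be mean wild-type quiescence, D the amount lost when *np1* is placed in that wild-type background, and B the effect of replacing that background with IB16's in an *np1* animal. Then:

Stock total = W − D + B

Stock total − W = B − D

The obvious comparison therefore measures B − D, although the question concerns D. A difference near zero means only that the terms are similar. Under these conditions both are positive, because the mutation reduces quiescence and IB16's background suppresses the reduction.

Backcrossing replaces the background and moves B toward zero. The deficit then appears, with shorter sleep bouts and longer motion bouts. Nothing in this argument requires knowing the source of B. IB16 carries the nonsense allele *fln-2(ot611)*, but B could come from that allele or another variant, so the absence of *ot611* does not imply that B is zero.

Summing also discards the order of bouts. To recover that information, fit:

Sleep bout duration = a + b × preceding motion bout duration

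Wild type has a positive b, a sign of sleep homeostasis. Neither the stock nor the outcrossed mutant shows detectable lengthening, so b exposes a defect even while the totals agree. It comes from the same movies, whereas crosses take generations, which sets the order of work.

1. Test mutant and control for *ot611* by allele-specific PCR.
2. Image every 2 seconds, scoring movement below 1% of body size between frames as quiescence. Quiescent runs exceeding 6 seconds are sleep bouts, and the remainder are motion bouts.
3. Pair each sleep bout with the motion bout before it. Test whether b exceeds zero and whether it differs from wild type.
4. Backcross IB16 to a wild type without *ot611*, keeping *np1* and removing *ot611*.
5. Record wild type, stock and outcrossed line together.

Estimate D as the wild-type total minus the outcrossed total, and use that estimate to judge the role of *ceh-17*.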